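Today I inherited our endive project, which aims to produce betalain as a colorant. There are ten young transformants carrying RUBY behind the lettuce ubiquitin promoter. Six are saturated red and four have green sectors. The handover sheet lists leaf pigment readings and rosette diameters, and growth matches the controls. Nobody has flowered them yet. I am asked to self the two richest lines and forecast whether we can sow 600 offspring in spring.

I can't forecast seed from rosette size. In lettuce, this promoter can give solid red RUBY plants that flourish and make yellow pollen but self only around 0–50 seeds, seemingly from male sterility. That evidence is slim, and many species tolerate RUBY well, so I need to measure what endive does.

Waiting for empty heads could cost me the flowering season, though. I'll keep all ten plants, including the sectored ones, and stagger wild-type plants to bloom with them. From the first flower I'll wipe wild-type pollen onto some heads of each red plant, tag them, and leave others to self. I'll also try red pollen on wild type and look for pigmented offspring.

I'll record survival and filled seeds per head against selfed controls. If the reds succeed only as mothers, I'll keep crossing and budget tens of offspring per line. I could also try the weaker Arabidopsis ubiquitin 10 promoter with the pea RBCS terminator, at some cost in pigment.

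I won't commit to 600 until the seed is counted.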